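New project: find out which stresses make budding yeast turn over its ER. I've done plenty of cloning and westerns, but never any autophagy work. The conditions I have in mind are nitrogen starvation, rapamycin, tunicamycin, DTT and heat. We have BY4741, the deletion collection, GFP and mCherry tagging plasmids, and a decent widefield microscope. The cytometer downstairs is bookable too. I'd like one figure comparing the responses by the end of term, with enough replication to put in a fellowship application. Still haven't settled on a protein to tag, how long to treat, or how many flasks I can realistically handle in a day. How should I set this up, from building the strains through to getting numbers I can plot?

I'd rank treatments by imaging Sec63-GFP delivery to the vacuole, with cleavage westerns alongside. DTT can inhibit the vacuolar proteolysis that frees GFP, so blots alone could rank it too low.

1. Tag Sec63 C-terminally in BY4741, atg1Δ and pep4Δ, adding Prc1-mCherry to mark vacuoles. Verify junctions and fluorescence. Allow four weeks.
2. Grow in YPD to OD 0.5. Compare untreated, SD-N (wash twice), 200 ng/ml rapamycin, 2 µg/ml tunicamycin, 3 mM DTT, 37°C and DMSO.
3. Pilot wild type at 0, 4, 8 and 24 hours, checking viability, then choose one endpoint.
4. Run wild type and atg1Δ together (fourteen 10 ml cultures) on four separate days. Test positives in pep4Δ, since ER stress can drive Atg1-independent vacuolar turnover.
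5. Plot background-corrected vacuolar over whole-cell GFP, minus untreated, showing every replicate. This estimate is unvalidated and pH-sensitive, so treat close rankings cautiously.
6. Lyse with NaOH/TCA, heat at 65°C to limit aggregation, and load 0.5 OD units. Plot free over total GFP from unsaturated blots separately.

High delivery with little cleavage suggests impaired degradation.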